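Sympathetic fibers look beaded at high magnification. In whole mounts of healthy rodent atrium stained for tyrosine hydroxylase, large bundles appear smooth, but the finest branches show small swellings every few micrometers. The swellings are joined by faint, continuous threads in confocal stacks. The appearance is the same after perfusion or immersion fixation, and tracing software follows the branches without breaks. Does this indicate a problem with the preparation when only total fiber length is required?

No, that's normal sympathetic anatomy. The swellings are varicosities, where terminal axons release norepinephrine, while the smooth bundles carry axons on their way there. Continuous threads and the same appearance with both fixations argue against fragmentation, so go ahead and measure.

- Use traced or skeletonized length, which is less affected by bead size than stained area is.
- Keep acquisition and tracing settings constant, with the threshold low enough to retain the faint threads.
- Prune tiny spurs with a fixed cutoff, since swellings can create false branches.
- Sample matching atrial regions and normalize to tissue area or volume.

A bundle usually traces as one line, so state in your methods whether bundles were included.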